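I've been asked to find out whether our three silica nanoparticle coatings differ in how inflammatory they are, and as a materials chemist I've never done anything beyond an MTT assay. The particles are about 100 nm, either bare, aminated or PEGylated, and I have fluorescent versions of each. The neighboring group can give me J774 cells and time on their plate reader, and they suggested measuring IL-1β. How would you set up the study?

I'd measure IL-1β, TNF and cell death across a dose range. The catch is that IL-1β needs two signals: bacterial LPS makes cells produce its precursor, then particles trigger release. Without that priming, all three coatings could look inert.

Seed 50,000 cells per well in 96-well plates overnight. Give half 100 ng/ml LPS for three hours, wash, then add nonfluorescent particles at 0, 10, 30, 100 and 300 µg/ml for six hours. Use 10 µM nigericin on primed cells for the last hour as a positive control. Assay the supernatants with mouse ELISA kits, reading TNF from unprimed wells, and use an LDH kit for death, since silica can distort MTT. Run triplicates on three separate days.

Spin particles out before assaying, and incubate some with the ELISA standard to check for adsorption. Test stocks for endotoxin, which survives autoclaving, and measure size and zeta potential in your medium. Keep serum constant because it masks silica surfaces. If only nigericin works, try serum-free exposure or 24 hours.

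I'd expect bare silica to be most active and PEGylated least. Your fluorescent versions can show whether that simply reflects uptake, ideally by flow cytometry, corrected for each particle's brightness. Ask your neighbors to walk you through the first ELISA, running samples neat and at 1:10.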